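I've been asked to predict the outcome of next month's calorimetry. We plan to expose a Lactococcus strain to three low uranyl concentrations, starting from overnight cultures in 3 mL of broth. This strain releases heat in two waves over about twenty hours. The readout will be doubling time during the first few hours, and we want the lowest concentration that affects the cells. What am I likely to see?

I notice that one readout is meant to represent a system with several separable responses. A big change in one can disappear when others stay put or push back. I remember this from protein work: the enzyme Akt alters the few complexes it binds, but a sample of all the complexes shows nothing.

My sensitive fraction could be the second wave, although here I wouldn't even be sampling it. And the early doubling time itself depends on both maximal rate and nutrient saturation, which can compensate. I therefore expect nearly equal doubling times, and a threshold that may be much too high. Uranyl can act mainly on a later phase, though I can't predict how strongly at our doses.

Since a normal start won't establish a normal culture, I'll keep all twenty hours and plot heat flow against cumulative heat. I'll mark off the two phases and fit a maximal rate and a half-saturation constant to each, taking a higher constant as weaker apparent affinity. After checking that the estimates survive small changes in fitting range, I'll compare each with its control value and report which phase and parameter shift at the lowest dose.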